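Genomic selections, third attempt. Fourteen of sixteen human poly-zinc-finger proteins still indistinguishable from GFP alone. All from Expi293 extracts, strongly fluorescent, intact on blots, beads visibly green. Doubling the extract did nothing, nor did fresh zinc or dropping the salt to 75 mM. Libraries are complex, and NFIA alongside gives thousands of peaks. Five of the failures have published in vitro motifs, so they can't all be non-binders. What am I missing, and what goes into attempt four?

My best bet is the protein source, so make attempt four with wheat germ extract. Human zinc-finger arrays tend to yield motifs much more often from wheat germ than from 293 lysate, even when the lysate protein is bright and intact. The reason is uncertain, but the fingers may reach your library already occupied by host chromatin, RNA or partners, and more extract would bring more competitor. NFIA isn't a C2H2 protein, so it mainly vouches for your workflow.

Before any bench work, rescore your existing reads for the five published motifs, keeping multimappers. Many of these proteins bind repeats, so a mapping-quality filter can erase a successful selection.

Clone N-terminal eGFP fusions into an SP6 wheat germ vector, adding array-only versions of large proteins, since the published motifs may have come from shorter arrays. Use a high-yield coupled reaction, allowing 5 µL per selection per round. Capture on anti-GFP beads for an hour, wash away extract and template, and bind in 100 to 150 mM salt. Keep 50 µM zinc and fresh reductant throughout, with no EDTA. In case enrichment is simply weak, run three or four rounds and titrate any competitor DNA, including none.

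Pilot those five, plus NFIA and GFP, with matched constructs from both sources. Use qPCR to compare recovery of a motif-containing fragment and a scrambled one. If wheat germ wins, take it to all sixteen, expecting a fair share still to fail.

For those, try cleaned-up lysate. Use fresh, hard-spun extract with zinc and reductant present from lysis onward, because GFP stays fluorescent when the fingers oxidize or aggregate. Treat with Benzonase at about 50 U/mL with 2 mM magnesium for 30 to 60 minutes in the cold. Capture, wash three times with 1 M NaCl, then three times with binding buffer. Check that a test aliquot of library survives on the beads, since leftover nuclease will destroy it. To test occupancy, boil loaded beads and measure released DNA and RNA by Qubit against NFIA and GFP.

Use tagged ChIP-seq for the holdouts, which may need partners or methylated DNA that an amplified library lacks.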